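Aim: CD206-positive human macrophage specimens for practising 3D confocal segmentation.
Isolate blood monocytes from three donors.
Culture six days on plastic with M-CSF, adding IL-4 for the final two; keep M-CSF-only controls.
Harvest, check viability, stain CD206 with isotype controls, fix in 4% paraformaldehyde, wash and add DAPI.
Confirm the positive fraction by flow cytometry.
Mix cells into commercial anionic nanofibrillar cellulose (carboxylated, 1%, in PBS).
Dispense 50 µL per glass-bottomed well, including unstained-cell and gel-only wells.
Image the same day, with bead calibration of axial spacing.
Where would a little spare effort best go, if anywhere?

Six days with M-CSF and a final IL-4 exposure should give plenty of CD206-positive cells. Harvesting could damage them or strip the receptor, but viability and flow cytometry would reveal that. M-CSF-only cells may also express CD206, which matters little for segmentation practice.

Will the labels stay where flow cytometry found them? The antibody is applied before fixation, so it should be crosslinked in place. DAPI is added afterwards, binds DNA reversibly and, as written, is not washed out. The cells then enter a new chemical environment after their last quality check.

DAPI is positively charged, and carboxylated cellulose offers a large, negatively charged surface. Free dye carried over could collect on the fibrils and produce background. The gel could also act as a sink, taking up dye as it dissociates from DNA and dimming the nuclei over the hours before imaging. Salt in the PBS will screen some of that attraction, and DAPI binds DNA tightly, so failure is not certain. Still, either effect would erode the nuclear contrast used to seed segmentation and separate touching cells.

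Would the planned wells explain it? Gel-only and unstained-cell wells reveal scattering and autofluorescence, but neither contains DAPI, so both could look clean while the specimens are poor. Beads address axial scale, which is a separate matter. Settling and drying are lesser concerns, since the gel supports suspended cells and imaging takes place the same day.

I would put the spare effort into one small trial with surplus fixed cells before embedding the donor samples. Stain them as planned, put half in the cellulose and half in PBS, and image at identical settings near the glass, both immediately and after your longest expected delay. If nuclei in the gel remain bright and distinct from their surroundings, keep the protocol. If they fade relative to those in PBS, or the matrix lights up, embed the specimens in low-melting-point agarose, which is nearly uncharged and will hold fixed cells just as well for this purpose.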